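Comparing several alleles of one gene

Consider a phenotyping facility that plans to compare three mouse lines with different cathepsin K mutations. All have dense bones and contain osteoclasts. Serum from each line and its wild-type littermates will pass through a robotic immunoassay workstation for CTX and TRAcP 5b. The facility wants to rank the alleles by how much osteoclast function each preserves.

Base the ranking on bone excavated in culture. Automation improves the precision of a serum measurement, but a precise CTX value can still give the wrong impression of the cells. The established example is the globally Snx10-deficient mouse, in which CTX can be about two and a half times normal although the osteoclasts barely resorb mineral in vitro. Working experience places cathepsin K mutants among the lines with such a mismatch. A severe allele could thus be ranked as mild.

Normalising to TRAcP 5b may not rescue the ranking. In practice, Snx10 knockdown reduces both resorption and TRAP release from cultured cells, so the marker cannot be assumed to count defective osteoclasts faithfully.

Begin with about six mutants and six wild-type littermates per line, and measure their serum CTX. Collect precursors from those same mice. Where bone has filled the marrow space, use spleen from mutants and controls alike, and keep that source across all lines being compared.

Next, seed equal numbers on bone slices and induce osteoclast differentiation. The substrate matters especially here. Cathepsin K digests collagen, so cells lacking its activity may clear a mineral coating while failing on real bone.

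Count the osteoclasts on each slice, strip them off and measure the pits in three dimensions. Divide total pit volume by the cell count, then express each line's mean as a fraction of its wild-type mean. Repeat any batch whose wild-type cells barely resorb.

These fractions describe cellular capacity. They neither measure whole-body resorption nor explain a discordant serum value, and no formal comparison of diagnostic accuracy with CTX has been made.

For an allele with normal pits, retain CTX only in combination with histology, because resorption may still fail in the mouse. For one whose osteoclasts form but excavate poorly, record a functional defect and rank it by its pits, however high its CTX.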